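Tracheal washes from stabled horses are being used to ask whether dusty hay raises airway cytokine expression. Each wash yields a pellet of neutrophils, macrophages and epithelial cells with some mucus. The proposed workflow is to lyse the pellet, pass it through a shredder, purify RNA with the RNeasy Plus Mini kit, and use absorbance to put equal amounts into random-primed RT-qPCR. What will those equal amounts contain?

Start with the pellet, which holds both horse cells and bacteria. Lysis buffer opens the horse cells, but tough bacteria probably survive it, and a shredder only reduces viscosity. The gDNA eliminator column captures released DNA, so DNA inside bacteria can escape removal and reach the eluate.

Absorbance counts all nucleic acid, so true RNA input = nominal input × the fraction of the reading due to RNA. Horse-specific primers cannot correct that shortfall. Repeated DNase digestion degrades RNA, so the bacteria must be broken before the column.

The procedure follows from this order. Suspend about one million cells in 350–600 µL Buffer RLT Plus, allowing for liquid the beads retain. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Centrifuge at 12,000 × g for 1 minute, load the supernatant onto the eliminator column, and purify the flow-through without DNase.

Support comes only from limited work on human sputum. Process split washes with and without beads, then run universal bacterial PCR on RNA that has not been reverse transcribed, alongside a no-template control.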